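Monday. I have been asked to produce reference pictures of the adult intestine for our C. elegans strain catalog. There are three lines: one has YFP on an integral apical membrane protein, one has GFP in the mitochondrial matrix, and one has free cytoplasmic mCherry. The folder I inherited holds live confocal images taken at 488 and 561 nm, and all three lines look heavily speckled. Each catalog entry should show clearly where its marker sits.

Speckles shared by such different lines are probably the gut's own fluorescent granules. Simply retaking the live pictures would reproduce them. A short treatment with 95°C water should almost erase them at both wavelengths, but I have to decide line by line.

The YFP fusion is embedded in a membrane, so it will probably survive with its brightness and location intact. The mitochondrial and cytoplasmic markers would fade or become disorganized. I will photograph those alive, beside untagged animals so readers can recognize the granules.

For the YFP line, I will wash adults in S medium, leave out levamisole, and add about 1 ml of preheated water to the settled worms. I will cool batches after intervals ranging from seconds to a minute and pick the earliest with dark granules.

This rests on a modest number of pictures, so I want my own controls: live siblings and untagged worms, heated and unheated, all at one setting. I must compare pattern as well as intensity. Heating also rounds the flattened lumen, so that entry needs a live panel showing its true shape.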